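What does it mean when a stain finds nothing? Hearing researchers identify the ear's sensory cells by a protein called MYO7A. In cultured tissue, large doses of the cancer drug cisplatin make it fade, probably by halting protein production. The cells seem to have died, yet reappear once the drug is washed away.

Blood laboratories meet a related illusion. Certain analyzers recognize neutrophils, a kind of white cell, by an enzyme stored inside them. Purifying the cells makes them spill some of it, and the machine files the depleted ones under another type.

Each count falls because something has changed the cells' badge.

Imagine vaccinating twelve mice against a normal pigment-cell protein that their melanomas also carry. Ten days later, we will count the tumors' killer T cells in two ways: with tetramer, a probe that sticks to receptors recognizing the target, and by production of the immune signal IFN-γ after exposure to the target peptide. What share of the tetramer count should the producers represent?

The question treats one label as a complete roll call, although the cells have been living somewhere that alters them. Those that lose the label will be missing from the roll. Tetramer binding is the badge here, and it probably demands more plentiful or stickier receptors than some of these cells possess. Prolonged peptide exposure can still rouse them. The producers may thus exceed 100 percent, suggesting splendid health in an impaired population.

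That ordering is known from one model, but it makes tetramer an unsafe denominator. Report both counts beside those from blood, treating neither as complete. Use about 1 µg/mL peptide for five hours to reveal responders, then tenfold dilutions to learn how much prompting they need. To see their weakness, compare them with spleen cells for that sensitivity, for IFN-γ per cell, and for surface CD107a, which marks the release of killing granules.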